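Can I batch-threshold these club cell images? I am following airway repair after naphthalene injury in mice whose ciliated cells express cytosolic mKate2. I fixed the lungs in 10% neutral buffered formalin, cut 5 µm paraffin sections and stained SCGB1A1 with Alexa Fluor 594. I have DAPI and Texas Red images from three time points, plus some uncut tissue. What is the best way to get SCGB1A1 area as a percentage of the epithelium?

A quick batch run would probably count ciliated cells as club cell staining and make repair look more complete than it is. Their mKate2 can come through fixation, paraffin and dewaxing still fluorescent, with no help from antigen retrieval or an antibody. Despite its far-red label, it shows up in your Texas Red cube.

You would be measuring SCGB1A1 area plus bright reporter area, minus any overlap. If true staining covered 15% and separate reporter cells covered 30%, you would report 45%. Here is what I would do.

1. Cut a section, dewax it, rehydrate it and mount it with nothing but DAPI. Take pictures in green, Texas Red and the 647 channel.
2. Prepare lung from a mouse without the reporter in the same way. Match the naphthalene treatment and time point, as injury alters autofluorescence, and keep exposure and display ranges equal. Solidly filled ciliated cells seen only in the reporter mouse indicate mKate2, however much they resemble background.
3. If they are there, redo SCGB1A1 on fresh sections with Alexa Fluor 647, exciting around 640 nm. This is the step that fixes the measurement. Alexa Fluor 488 also works if your lungs are dim enough in green.
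4. Pick the threshold using both controls, and run your macro on the reporter-only slide. It should find almost no area in the new channel. If it finds more, address bleed-through or background first.
5. Confirm specific staining in the reporter-negative lung. Then divide positive epithelial area by total epithelial area and multiply by 100.

I would not try rescuing the current images. A stricter cutoff cannot sort two signals of comparable intensity, and a ciliated cell mask may clip adjoining club cells.

Survival in airway tissue has only been described qualitatively, and heat retrieval might weaken it. If your staining includes heating, put an extra pair of controls through that too.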